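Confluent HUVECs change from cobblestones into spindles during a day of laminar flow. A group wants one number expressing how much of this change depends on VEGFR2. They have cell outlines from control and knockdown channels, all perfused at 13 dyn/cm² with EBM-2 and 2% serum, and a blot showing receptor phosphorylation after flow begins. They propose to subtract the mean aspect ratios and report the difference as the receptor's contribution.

Begin with what produces a measurement. An ellipse fitted to a VE-cadherin outline gives an orientation and an elongation, defined as major axis divided by minor axis. Averaging gives a channel value Y, which reflects the donor, the knockdown and the surrounding fluid.

Let K equal 1 for knockdown and 0 for control. Let M equal 1 for M199 and 0 for EBM-2. At fixed serum and shear, we can write:

Y = baseline + donor + αK + βM + γKM + error.

Subtracting control from knockdown leaves α in EBM-2 and α + γ in M199. The group has only M = 0, so no amount of extra imaging can reveal γ. This matters because α is expected to be near zero, while α + γ is negative: VEGFR2 loss impairs elongation and alignment in M199, even without growth supplements. The blot cannot supply the missing term, since an activated receptor need not be a required one.

The design follows from needing all four combinations.

1. Seed donor-matched control and knockdown cells at 100,000 cells/cm² on fibronectin, and culture for 48 hours in EGM-2.
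2. Prepare Tie-2 knockdown channels alongside them. These should respond poorly in both bases, making a zero elsewhere interpretable, though they may shed a few cells in low-serum M199.
3. Introduce each base, with 2% serum and antibiotics, four hours before a 24-hour exposure to 15 dyn/cm².
4. Measure more than 500 cells over at least five fields to obtain each Y, and repeat across donors.
5. Estimate γ = (knockdown − control in M199) − (knockdown − control in EBM-2), with its confidence interval. Do likewise for the parallel and perpendicular fractions separately.

The group should thus report one effect per medium and their difference. Because this behavior rests on sparse evidence and has no known mechanism, their own pilot should set the expected effect sizes.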